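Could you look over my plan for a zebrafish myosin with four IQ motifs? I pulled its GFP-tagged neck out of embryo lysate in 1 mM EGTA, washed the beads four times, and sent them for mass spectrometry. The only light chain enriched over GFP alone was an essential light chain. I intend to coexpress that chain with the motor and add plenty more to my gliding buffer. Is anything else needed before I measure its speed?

Test calmodulin first. Washing favors the slowest-dissociating chain, so calmodulin could fill most of your four sites in EGTA and still disappear from the beads. Repeat the pulldown in 1 mM calcium alongside EGTA, with an IQ-deleted control. Whatever appears, coexpress both chains and purify with free calmodulin. In EGTA gliding assays, titrate calmodulin (0–10 µM) and the essential chain, separately and together. Your planned excess could slow the motor, probably by competing for calmodulin's sites. If it does, and calmodulin raises speed, supply the essential chain only by coexpression and keep calmodulin saturating.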